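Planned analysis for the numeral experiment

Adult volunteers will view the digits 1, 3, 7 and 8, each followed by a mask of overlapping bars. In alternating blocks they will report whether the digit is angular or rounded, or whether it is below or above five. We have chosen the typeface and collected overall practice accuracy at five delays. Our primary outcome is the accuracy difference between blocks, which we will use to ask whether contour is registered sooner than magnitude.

One mask can hide different digits unequally. If 1 and 7 disappear most, seeing nothing signals "angular" but leaves magnitude undecided, creating an advantage that calibrating overall accuracy would preserve.

We will therefore pilot present/absent detection with half the trials blank, calculating d′ = z(hit rate) − z(false-alarm rate) for every volunteer, digit and delay. Each digit's stroke width will be adjusted and retested until detection is similar at intermediate delays, then fixed across tasks. As this safeguard lacks direct validation, a detection block will verify the match before we interpret the outcome.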